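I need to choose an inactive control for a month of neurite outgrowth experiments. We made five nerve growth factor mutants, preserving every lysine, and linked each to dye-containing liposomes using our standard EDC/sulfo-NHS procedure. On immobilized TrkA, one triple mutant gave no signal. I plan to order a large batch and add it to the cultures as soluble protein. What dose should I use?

Most people would simply match the wild-type dose, but your control may still activate TrkA. Preserving lysines does not guarantee equivalent coupling. Other substitutions can blank the signal, probably through poor loading or a hidden binding face, although evidence is limited.

Before ordering, add an identical Avi-tag to the parent and mutants, away from their receptor contacts. Biotinylate with BirA, clear the free biotin, and retest at matched loading on one neutravidin liposome preparation. Reject any mutant that binds. Confirm that your choice is inactive in cells, then match the wild-type molar dose.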